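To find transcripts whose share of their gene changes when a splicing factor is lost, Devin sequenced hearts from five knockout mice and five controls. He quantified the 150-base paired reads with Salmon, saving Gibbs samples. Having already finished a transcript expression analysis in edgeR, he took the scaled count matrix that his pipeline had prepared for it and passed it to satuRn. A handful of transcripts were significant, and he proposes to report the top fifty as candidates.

Reusing one prepared matrix is common practice, but the input has to suit the model. Devin should see how his was scaled. Dividing by quantification overdispersion removes variance caused by ambiguous reads, which helps edgeR, limma and DEXSeq and does little for DRIMSeq. In satuRn it lets more false discoveries into the top ranks, possibly because unequal divisors distort both transcript shares and gene totals, though that explanation is untested. He must give satuRn raw estimated counts.

Even then, five hearts per group will probably yield little. His main analysis should use the rewritten diffSplice (edgeR 4.6 or newer), which is far more powerful at this size and keeps false discoveries controlled. Starting from catchSalmon, he should calculate `catch$counts / catch$annotation$Overdispersion`, create a DGEList with gene identifiers, and apply filterByExpr, normLibSizes and glmQLFit. He can then run diffSplice on the genotype coefficient and report topSplice t-tests.

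Experience differs between labs, and the size of satuRn's penalty here is unknown. He should compare its rankings from both inputs and verify that division raises edgeR's prior degrees of freedom.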